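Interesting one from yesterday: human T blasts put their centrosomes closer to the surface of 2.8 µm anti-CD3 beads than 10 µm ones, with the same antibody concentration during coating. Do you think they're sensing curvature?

Possibly, but my first bet is wrapping. A T blast can cup or engulf a 2.8 µm bead, bringing its surface near the centrosome without any curvature sensing. I'd check these in order:

1. The small beads may sit deeper in the cell. Take z-stacks with a membrane stain, and add fluorescent secondary against the coating antibody before permeabilizing to reveal exposed bead surface. Compare similarly wrapped beads, trying 5 to 10 minutes of contact.

2. Ligand density may differ. Equal coating concentration doesn't ensure equal density, and a 10 µm bead has about 13 times the area. Stain the beads for flow cytometry, subtract uncoated background and divide by area, then titrate to match, using the same bead chemistry.

3. The measurement may favor one size. A large bead's equator can lie well above the centrosome, making single planes misleading. Measure the 3D distance to the bead center and subtract the radius, using cells with one bead. Anti-MHC class I beads of each size give you a geometric baseline.

If you have stacks from yesterday, start by plotting distance against wrapping depth. Should the difference survive these checks in three donors, try a size series at several ligand densities to help separate curvature from total stimulus.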